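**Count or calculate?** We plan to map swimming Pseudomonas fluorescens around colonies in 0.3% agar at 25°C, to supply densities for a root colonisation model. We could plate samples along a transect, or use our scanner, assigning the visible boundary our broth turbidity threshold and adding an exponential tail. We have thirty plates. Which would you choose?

**Best answer:** One option moves a calibration into conditions where it hasn't been tested. Whatever differs between the two settings then becomes a consistent error that repetition won't expose. Food laboratories face this with egg-allergen assays: recovery measured at high doses can be too generous for traces, for unknown reasons, so corrected results run low despite agreeing closely.

Your threshold belongs to broth, and the tail is another assumption. I suspect your model would get too few cells outside the boundary. With swimming Bradyrhizobium, this calculation can fall a hundredfold short, probably because hazy agar hides cells and a subpopulation swims ahead. Clear agar there holds about 10⁷ CFU/ml at 4 mm, and gaps between colonies about 10⁸.

Plate the transect, since those values may not hold for Pseudomonas. Work inward, dispersing 100 µl of agar in 900 µl of diluent. Spot triplicate 20 µl drops at total dilutions of 10⁻² to 10⁻⁶, extending to 10⁻⁸ for turbid agar. Include an uninoculated plate, and extend the pilot outward until counts reach the detection limit.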